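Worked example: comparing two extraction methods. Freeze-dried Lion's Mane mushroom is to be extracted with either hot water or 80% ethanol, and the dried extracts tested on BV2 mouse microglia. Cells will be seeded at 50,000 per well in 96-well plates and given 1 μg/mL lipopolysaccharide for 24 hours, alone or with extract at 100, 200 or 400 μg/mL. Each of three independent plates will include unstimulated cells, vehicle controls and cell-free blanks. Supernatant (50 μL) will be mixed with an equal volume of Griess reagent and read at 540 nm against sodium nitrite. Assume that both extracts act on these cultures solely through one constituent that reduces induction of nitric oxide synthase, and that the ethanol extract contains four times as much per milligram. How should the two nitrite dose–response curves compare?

Lipopolysaccharide causes BV2 cells to make inducible nitric oxide synthase. Some of the nitric oxide produced oxidises to nitrite, which accumulates in the medium and forms a pink dye with Griess reagent. After blank subtraction, absorbance at 540 nm therefore reports production over the 24 hours, and less enzyme induction means less nitrite.

Nitrite would also fall if an extract killed the cells or slowed their growth. That would require an additional action on the cultures, however, and here both extracts act solely through one constituent that reduces induction of the enzyme. With unknown extracts a viability assay would check this, but under the stated assumption it does not alter the prediction. The response depends only on how much of that constituent each well receives.

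Ethanol extract at 100, 200 and 400 μg/mL delivers as much as water extract would at 400, 800 and 1,600 μg/mL. Both curves should fall from the stimulated vehicle control, with the same shape on a logarithmic dose axis, and the ethanol curve should be shifted fourfold to the left. Its half-maximal inhibitory concentration will be one quarter that of the water extract, although the tested doses may not bracket both values.

At equal doses, the ethanol extract will give less nitrite wherever the response is between threshold and plateau, though not necessarily four times less. Most directly, 100 μg/mL ethanol extract should match 400 μg/mL water extract.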